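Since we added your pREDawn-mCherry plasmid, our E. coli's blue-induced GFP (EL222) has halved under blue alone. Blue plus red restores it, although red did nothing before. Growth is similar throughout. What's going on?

My best bet is pREDawn's lambda cI repressor, which can lower expression even from circuits with no designed cI target. It is made without red light and shut off by red, which matches your pattern. Burden from mCherry would instead lower GFP under red. There are three possibilities worth testing:

1. The cI stage interferes through off-target binding or indirect effects on the cell. The mechanism is uncertain, and similar growth doesn't exclude it. A lower-copy, compatible backbone may help.
2. cI directly represses GFP or EL222. Check the blue plasmid's full sequence for lambda pR or pL promoters and leftover operators. If you find any, replace that region.
3. The rescue is only apparent, with the second plasmid lowering GFP throughout and red-induced mCherry adding signal to the green channel. Narrower filters would fix the readout, and stronger EL222 expression may recover the GFP.

The key test is to swap in pREDusk, the same sensor without the cI inverter. If GFP/OD under blue recovers and stops depending on red, the inverter is implicated. The swap could also be your fix, though red then switches mCherry off and maximal output can be severalfold lower.

Run both dual strains and the single-plasmid strains in dark, blue, red and both colours. Green signal that rises with red in the pREDawn-only strain points to the third cause. Include pREDawn with a constitutive GFP too: if red boosts that, the effect is general, whereas no change suggests something specific to the EL222 circuit.

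If you'd rather not reclone, calibrate a grid of blue and red intensities and compensate with more blue, provided EL222 isn't already saturated. Watch mCherry, since strong blue can also activate pREDawn.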